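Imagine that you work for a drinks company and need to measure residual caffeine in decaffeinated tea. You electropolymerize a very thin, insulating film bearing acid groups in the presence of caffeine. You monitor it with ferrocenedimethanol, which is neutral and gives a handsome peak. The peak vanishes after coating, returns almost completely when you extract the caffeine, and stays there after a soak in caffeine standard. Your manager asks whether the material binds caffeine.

A quick "no" would confuse undetected binding with absent binding. Extraction can leave so slight a barrier that ferrocenedimethanol reacts freely whether the cavities are full or empty. You need a probe that the emptied film still obstructs. Try ferricyanide, the very one you avoided because anionic coatings suppress it. Check that its extracted peak lies well below the bare peak, then divide the current lost on rebinding by that extracted peak. Since the best probe may vary with the polymer, test both, and keep whichever most clearly separates imprinted from non-imprinted films.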